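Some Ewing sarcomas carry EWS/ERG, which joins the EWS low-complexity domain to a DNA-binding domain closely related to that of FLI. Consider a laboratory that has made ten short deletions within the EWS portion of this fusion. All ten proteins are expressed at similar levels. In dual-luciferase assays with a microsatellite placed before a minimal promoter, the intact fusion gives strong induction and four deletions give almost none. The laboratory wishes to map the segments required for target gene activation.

A map drawn now could label useful but dispensable segments as essential. In EWS/FLI, a weakened domain can fail on a lone repeat yet perform like wild type on the native promoter, while endogenous activity is partial. A strong positive control does not reveal this. Whether EWS/ERG behaves similarly is unknown and must be tested.

Assay all ten deletions on both the lone repeat and about 1.6 kb of native NR0B1 promoter containing the same allele and the transcription start site. Include repeat-free versions to check microsatellite dependence, with intact fusion, empty vector and a complete EWS-domain deletion as controls.

For each reporter separately, divide firefly/Renilla by its empty-vector value to obtain F, then calculate (F_mutant − 1)/(F_intact − 1). Replicates of the complete deletion define the inactive range. A construct is active, context-dependent or inactive in these assays according to whether it works on both, one or neither.

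Native promoters can also flatter a mutant. Check every class by depleting the endogenous fusion, rescuing, and comparing many transcripts against intact-fusion rescue.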